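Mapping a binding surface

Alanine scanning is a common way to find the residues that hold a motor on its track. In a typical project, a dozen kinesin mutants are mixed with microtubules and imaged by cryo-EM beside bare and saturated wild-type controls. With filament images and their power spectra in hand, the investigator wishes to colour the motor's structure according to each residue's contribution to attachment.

The map should rest on motor density. A map based on the 80 Å layer line confuses residues that steady the head with those that retain it, because wobble and vacancy both weaken the line. Average unselected segments in real space, scale them to the tubulin wall, and integrate a broad band outside it, setting bare to zero and saturated to one. Substantial density with a weak line signifies disorder. Since this scale remains provisional and may miss very mobile heads, verify assignments by co-sedimentation in matching buffer and nucleotide.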